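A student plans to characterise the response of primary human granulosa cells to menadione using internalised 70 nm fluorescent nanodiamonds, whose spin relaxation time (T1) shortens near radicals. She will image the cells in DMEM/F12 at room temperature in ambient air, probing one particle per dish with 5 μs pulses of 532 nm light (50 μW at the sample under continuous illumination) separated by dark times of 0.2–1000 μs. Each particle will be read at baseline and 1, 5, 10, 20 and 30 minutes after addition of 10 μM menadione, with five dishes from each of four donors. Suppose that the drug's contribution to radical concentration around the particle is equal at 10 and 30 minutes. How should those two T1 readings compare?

The useful starting point is what relaxometry assumes about its sensor. It was developed with diamond in well-controlled surroundings, and relies on a stable background relaxation rate to which nearby unpaired spins add their own contribution. Nanodiamonds vary greatly in background, but following one particle against its own baseline handles that. The diamond also neither consumes radicals nor accumulates a product, as many fluorescent radical dyes do. Its T1 reflects the surroundings during the measurement and recovers if the radicals disappear.

The question is whether a living granulosa cell keeps that background steady. Light or heat could change it, but 50 μW, reduced further by the dark intervals, should cause negligible heating, and the diamond does not bleach. Local photochemistry is possible at a tight focus, though it would have to build up enough between 10 and 30 minutes to rival a deliberate menadione challenge. That seems unlikely with this exposure. Cooling to room temperature slows metabolism, but should be largely over by the earlier reading, and a few degrees have little direct effect on these particles' T1.

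Bicarbonate-buffered DMEM/F12 will also become more alkaline in air, and nanodiamond surfaces can respond to pH. However, this particle is inside a cell, probably in a vesicle, where pH is buffered and regulated. I would expect only a modest secondary effect over those 20 minutes. A vehicle-only dish on the same schedule would show the size of any combined drift.

The two T1 readings should therefore be about equal, within measurement error, and both shorter than baseline if menadione raises local radical levels detectably. The extra 20 minutes of exposure does not itself shorten T1 further. She should compare changes in 1/T1 from each particle's baseline, since that is the quantity that scales approximately with radical concentration.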